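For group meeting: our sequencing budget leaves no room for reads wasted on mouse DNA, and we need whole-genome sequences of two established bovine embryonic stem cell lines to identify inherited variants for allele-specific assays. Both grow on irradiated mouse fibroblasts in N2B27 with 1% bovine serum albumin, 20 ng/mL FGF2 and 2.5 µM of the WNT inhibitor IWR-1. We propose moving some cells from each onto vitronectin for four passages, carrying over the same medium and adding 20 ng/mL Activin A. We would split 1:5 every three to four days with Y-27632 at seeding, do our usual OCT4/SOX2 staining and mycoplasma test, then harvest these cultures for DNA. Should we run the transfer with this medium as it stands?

Let's start with how much mouse could be left. Irradiated fibroblasts can reattach, and Y-27632 may help them survive, but they can't multiply. Four 1:5 splits dilute them about 625-fold while the bovine cells grow back. Even if a third of the starting DNA were mouse and every feeder came along, we'd end up near 0.05%, or a few times that if regrowth lagged. That wouldn't dent the budget.

Losing the feeders also means losing their matrix and secreted signals, though. Vitronectin supplies attachment, Activin A replaces the main signal we'd expect to miss, and FGF2 and IWR-1 stay. Activin can also push cells towards mesendoderm, but that depends heavily on WNT, which we're still inhibiting. The OCT4/SOX2 staining would show substantial drift, and a differentiated cell carries the same inherited variants anyway.

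What about IWR-1 itself? It inhibits tankyrase, which also works at telomeres and the spindle, so I'd wonder about genome stability. But these lines already grow in that dose, and we're adding only 12 to 16 days. That's about nine population doublings in bulk culture with no cloning step, so a new mutant would need an enormous advantage to pass for an inherited heterozygous variant.

The albumin gives me more pause, because it comes from cattle, and any DNA in it would map to our reference as another animal's alleles. Still, a million cells hold about 6 µg of DNA, and the medium is removed at harvest. Suppose 10 µL stayed with the pellet. That's 0.1 mg of albumin, and even a generous 10 ng of DNA per milligram would add just 1 ng, or one part in 6,000. Heterozygous calls rest on about half the reads, so that can't mislead us.

The other thing that could swallow reads is mycoplasma, and we're already testing for it before harvest. So I don't see anything that calls for a change. Let's run the transfer with the medium as proposed, including the Activin A, and harvest after the four passages.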